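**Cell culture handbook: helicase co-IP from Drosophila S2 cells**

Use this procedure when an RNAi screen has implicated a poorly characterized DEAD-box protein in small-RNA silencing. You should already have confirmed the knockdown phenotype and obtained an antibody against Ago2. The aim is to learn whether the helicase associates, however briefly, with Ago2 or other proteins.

1. Express full-length wild type, because a borrowed motif II E→Q mutation can weaken protein binding while still holding RNA.
2. Lyse and wash with 1 mM EDTA, omitting magnesium and ATP, to try to halt hydrolysis-driven release. Skip chelation for metal-dependent complexes.
3. Also test 5 mM magnesium acetate alone and with ATP or AMP-PNP, since partners may require nucleotide or be dislodged by it.
4. Compare Ago2 per recovered bait against a tag-only control, as EDTA is unproven for most helicases.
5. For discovery, analyze both nucleotide states to catch both classes of partner.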